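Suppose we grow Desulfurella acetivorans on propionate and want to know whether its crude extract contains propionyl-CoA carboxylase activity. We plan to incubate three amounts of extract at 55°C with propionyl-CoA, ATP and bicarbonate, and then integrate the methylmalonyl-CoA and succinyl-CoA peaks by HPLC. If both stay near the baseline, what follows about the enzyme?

A peak records what was made minus what was lost. Write P for total product, T for product still attached to CoA, and A for released acid. Neglecting metabolism beyond succinate, P = T + A, so our HPLC sees T = P − A.

A small T therefore allows either a small P or a large A. In this extract, thioester formation can be hard to measure even though [¹³C]bicarbonate yields labeled free methylmalonate. The evidence is thin and qualitative. The thioester may hydrolyze quickly, or weak activity may give a trace of acid during workup.

To separate the terms, fix the input. Omit propionyl-CoA and add about 0.1 mM methylmalonyl-CoA to assay mix at 55°C, with and without extract. Quench cold at 0, 1, 5 and 10 minutes, and measure methylmalonyl-CoA, succinyl-CoA and free CoA. Recovery is methylmalonyl-CoA remaining divided by methylmalonyl-CoA added. Equal loss in both mixtures indicates chemical breakdown, while extract-dependent loss calls for identifying the products.

To look for acid, label the carbon that the enzyme adds:

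1. Incubate extract at 55°C in 100 mM Tris-HCl, pH 7.8, with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃ and 5 mM each of MgCl₂, dithioerythritol and ATP. Run controls without ATP or propionyl-CoA.
2. Stop at 0, 5 and 10 minutes, and dry under nitrogen at 70°C.
3. Heat for 30 minutes at 70°C with 50 μL MTBSTFA containing 1% tert-butyldimethylsilyl chloride and 50 μL anhydrous acetonitrile.
4. Run GC-MS, using standards to distinguish succinate and correct for natural isotope abundance. Labeled methylmalonate must rise with time and require both ATP and propionyl-CoA.

This qualitative route has no established advantage, so let recovery decide. If the spike survives, keep HPLC when product is linear with time and protein, and investigate activity and sensitivity when none forms. If it becomes mainly succinyl-CoA or succinate, follow those. If it hydrolyzes, or sensitivity is lacking, try labeled methylmalonate first.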